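In Gene Ontology (GO) release 2025-03-16, an Arabidopsis amino acid transporter class built by following is_a links picks up the ion channel AtGLR3.3, even with only curated annotations. A faulty link places glutamate-gated ion channels (GO:0004970) under amino acid transmembrane transporter activity (GO:0015171). Glutamate opens these channels, but what passes through is inorganic ions. Evidence filters do not check links between terms, so the usual approach gives you a false label without warning.

Prune this branch when you build the class. Doing so necessarily removes proteins that enter only through it. Do it for correct labels, since this false label costs little classifier accuracy.

First, list GO:0015171 and its is_a descendants. Read the definition of each term that contributes proteins, and ask whether an amino acid actually crosses the membrane. Remove GO:0004970 and all its descendants from the allowed terms, along with any other branch that contradicts your definition.

Next, match direct annotations against the remaining terms, because previously propagated annotations may already carry the error. Keep proteins that have independent, valid support. Then tabulate the members by family and domain, and inspect unexpected ones. This is a workable final review, although a rare domain alone does not identify a wrong label.

Outlier detection also catches this channel. Standardize each feature set, keep principal components explaining at least 95% of variance, run an Isolation Forest, and flag proteins that are outliers in at least half the sets. Some flagged proteins may be correctly labelled, and removing them all has mixed effects on accuracy. Read their annotations first, and restrict purely statistical removal to training folds.

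To see whether you can skip pruning in another release or organism, build the class from the same direct annotations before and after pruning the whole branch, confirming that known amino acid carriers remain. If the channels disappear, the branch admits them, so prune it. If any remain, prune anyway and review the other term that admits them, checking both its links and their annotations. If neither list contains them, this dataset doesn't need that branch pruned.

The known case is a single plant protein entering through one faulty branch. The link dates from 2023, so ontology releases from 2022 lack it. Whether it persists in later releases, how much it affects other organisms and how common such links are aren't established.

Ordinary propagation is right when every contributing term and its proteins fit your class definition. When grouping channels by the ion they conduct, keep glutamate-gated channels in that ion's class. If you are collecting amino acid transporters and your release contains this link, prune GO:0004970 and its descendants before assigning labels.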